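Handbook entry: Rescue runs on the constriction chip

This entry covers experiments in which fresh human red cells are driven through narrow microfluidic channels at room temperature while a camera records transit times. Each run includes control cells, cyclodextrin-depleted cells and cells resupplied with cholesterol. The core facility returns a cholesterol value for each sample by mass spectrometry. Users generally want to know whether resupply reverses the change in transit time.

1. Image live cells from all three samples by confocal microscopy with the cholesterol probe mCherry-D4. Mass spectrometry can show full recovery in cells whose rim domains are still absent.
2. Record rim and central domains per face separately, because central ones may reappear alone.
3. Require content, counts and the rim-to-total ratio to meet tolerances preset from control replicates. Otherwise, slow transit may reflect unfinished rescue and cannot exclude cholesterol.
4. Report domain scores beside transit times, since the link to deformability rests on limited filtration work and is not proven causal.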